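Seeing bees respond equally to every odour in a rewarded mixture, you might decide that they had learnt each equally well. Yet diluted odours can reveal a clear favourite. At full strength, even a poorly remembered one probably suffices to set off the feeding reflex.

Similarly, a Borrelia mutant can appear fully fit in immunodeficient mice, yet lag badly when fewer bacteria are given. At the higher dose, numbers probably level off, letting it catch up. In each case, favourable conditions allow something impaired to earn full marks.

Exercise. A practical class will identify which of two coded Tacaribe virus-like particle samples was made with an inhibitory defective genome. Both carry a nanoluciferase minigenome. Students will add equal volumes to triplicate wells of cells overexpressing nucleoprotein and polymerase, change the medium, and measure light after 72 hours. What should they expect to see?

Solution. The receiving cells are equipped to respond strongly, so a poor input may score as well as a good one. The inhibited sample corresponds to the weak memory or the mutant, and the added proteins to the strong odour or permissive mouse. Expect two bright, similar readings, probably because the genomes have little need to compete for replication machinery. Students could decide that neither sample interferes, although one contains less packaged minigenome.

The class should identify the samples on untransfected cells, as extra nucleoprotein and polymerase remove most of the difference. Beforehand, the instructor should establish that control particles give a signal in those cells that falls with dilution and clearly exceeds that from producers lacking polymerase. Students can then split each sample between both kinds of target and compare within each kind. The sample with the defective genome should be the dimmer one on untransfected cells.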